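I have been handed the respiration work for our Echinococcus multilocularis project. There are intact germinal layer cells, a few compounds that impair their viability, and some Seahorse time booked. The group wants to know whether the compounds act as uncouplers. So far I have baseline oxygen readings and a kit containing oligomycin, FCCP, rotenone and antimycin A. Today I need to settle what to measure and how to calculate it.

My habit would be to call whatever survives rotenone and antimycin A non-mitochondrial. That only works if they actually stop mitochondrial respiration, and these cells reportedly can carry on unchanged while still responding to FCCP. I would be subtracting the signal I came to measure.

I know of this from just one laboratory, and neither poor entry nor alternative electron routes has been tested as the cause. I will therefore run inhibitors against vehicle first, with mammalian cells as my stock check. A distinct lower plateau would let me correct as usual. Without a response, I will skip that injection and the subtraction.

What can I use as a reference then? Each well supplies its own. After 1.5 µM oligomycin, I will inject titrated compound, FCCP or DMSO and divide the change in rate by the reading just before injection, provided it sits well above the cell-free wells. I need at least three independent runs.

Extra oxygen use alone will not convince me. I also want TMRE staining to fade, showing that membrane potential has fallen.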